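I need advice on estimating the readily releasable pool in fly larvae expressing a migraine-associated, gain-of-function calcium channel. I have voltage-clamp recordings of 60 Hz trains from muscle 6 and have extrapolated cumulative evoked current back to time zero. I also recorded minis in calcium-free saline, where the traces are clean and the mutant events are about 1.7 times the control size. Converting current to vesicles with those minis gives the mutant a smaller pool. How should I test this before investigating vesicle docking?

First remeasure quantal size, q, from evoked responses when release is rare, because your pool estimate is divided by it. Hyperexcitable terminals can retain enlarged minis after calcium removal or tetrodotoxin abolishes giant events, probably because several vesicles fuse together. A divisor inflated 1.7-fold would make a normal pool look about 40% smaller, and medians can stay inflated too.

1. Without tetrodotoxin, titrate calcium separately for each genotype until about 80% of stimuli fail. Start near 0.14 mM, although the mutant may need 0.1 mM or less.
2. Stimulate well above nerve threshold at the holding potential used for your trains. Collect about 100 successes at the expected latency.
3. Take q as the center of the first amplitude peak above failures. Confirm that it stays put at still lower calcium.
4. Divide each cumulative-current intercept by that genotype's q, then compare the pools.

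The evidence for multivesicular minis is indirect, so let your own peak decide. A control-sized peak means the minis exaggerated the deficit, whereas a persistently larger peak suggests truly larger quanta. Pursue docking only if the deficit survives.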